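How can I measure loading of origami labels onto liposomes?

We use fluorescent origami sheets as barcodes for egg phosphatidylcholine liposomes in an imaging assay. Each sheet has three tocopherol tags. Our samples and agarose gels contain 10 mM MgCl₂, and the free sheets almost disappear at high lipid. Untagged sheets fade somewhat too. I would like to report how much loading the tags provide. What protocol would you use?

Most people would add NaCl to the tubes to suppress background sticking and then run their usual gel. However, the likely cause is magnesium bridging DNA to the lipid headgroups. Once a sample sits in the well, its sodium disperses and magnesium from the running buffer can restore adsorption. You need to remove magnesium from the sheets, liposomes, gel and tank, and let concentrated sodium stabilize the sample.

1. Prerinse a 100 kDa centrifugal filter. Wash the sheets five times with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6, spinning about two minutes at 1,500 × g each time. Merely diluting them can leave millimolar magnesium.
2. Check their shape by electron or atomic force microscopy.
3. Make fresh liposomes in the wash buffer.
4. Combine a fixed 2–5 nM of sheets with 0, 10, 25, 50, 250 and 500 µM lipid. Set up untagged sheets at 0 and 500 µM. Allow an hour at room temperature, or longer if binding is still climbing.
5. Use magnesium-free 0.5× TAE for both the 1.5% agarose and the tank. Apply about 65 V for 90 minutes with ice-water cooling.
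6. Divide each free-band intensity by its no-lipid value and subtract the result from one to get the fraction loaded.

Accept the numbers only if untagged sheets remain unshifted and tagged sheets form a defined band that shifts with increasing lipid. Those checks matter because the evidence is qualitative, comes from DOPC/DOPE membranes, and is not consistent among labs. To gauge your artifact, rerun the untagged pair with 10 mM MgCl₂ in sample, gel and tank.

If the sheets deteriorate, raise the NaCl, then try the least magnesium that preserves them, repeating the untagged control each time. If your imaging requires magnesium, measure loading separately under those conditions.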